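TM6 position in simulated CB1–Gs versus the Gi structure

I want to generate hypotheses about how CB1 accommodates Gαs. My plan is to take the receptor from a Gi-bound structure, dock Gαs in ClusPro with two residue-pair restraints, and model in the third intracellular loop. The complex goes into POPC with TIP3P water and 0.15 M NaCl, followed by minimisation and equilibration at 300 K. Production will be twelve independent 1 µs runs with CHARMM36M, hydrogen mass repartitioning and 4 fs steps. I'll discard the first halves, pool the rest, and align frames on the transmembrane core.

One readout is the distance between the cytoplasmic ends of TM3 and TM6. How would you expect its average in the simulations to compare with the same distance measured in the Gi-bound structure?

The main physical consideration is the shape of the Gα C-terminus. The α5 tip of Gαs carries bulkier residues, including tyrosine and glutamate where Gαi has cysteine and glycine. Inserting it into a cavity shaped around Gi should favour outward displacement of TM6. The very wide opening of the β2-adrenergic receptor is not obligatory, however, because some receptors accommodate Gs with less movement.

One concern is that runs from a docked pose could diverge, making the pooled average a mixture of unrelated structures. To erase the expected shift, a substantial fraction would need to lose α5 engagement and let TM6 close. Restrained docking should place α5 in the cavity, and an inserted helix generally obstructs closure on this timescale. Variation in Gαs orientation and the modelled loop is likely, but should mostly broaden the distance distribution. Per-run distances and α5 insertion depths would expose exceptions.

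Another concern is memory of the starting structure. A microsecond may not complete a large rearrangement, but it is usually enough for a helix end to yield by a few ångströms to steric pressure. This limits confidence in the magnitude more than in the direction.

The average TM3–TM6 distance should therefore be modestly larger than in the Gi-bound structure, by roughly 1–3 Å, with some frames overlapping the starting value. That supports the hypothesis that CB1 opens further to accommodate Gαs. Attributing a shift of only about 1 Å specifically to Gαs would need matched Gi simulations, since relaxation from an experimental structure can contribute that much.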